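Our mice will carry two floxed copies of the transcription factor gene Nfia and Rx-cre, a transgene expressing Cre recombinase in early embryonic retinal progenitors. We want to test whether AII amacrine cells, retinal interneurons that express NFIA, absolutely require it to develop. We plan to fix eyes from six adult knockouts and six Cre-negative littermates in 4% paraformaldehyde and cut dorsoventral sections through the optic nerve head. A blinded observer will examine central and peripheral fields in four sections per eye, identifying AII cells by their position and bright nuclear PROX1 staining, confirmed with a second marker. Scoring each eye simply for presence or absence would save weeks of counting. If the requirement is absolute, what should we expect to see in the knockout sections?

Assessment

An absolute requirement means that a cell lacking NFIA cannot become an AII cell, but your sections will only be empty if essentially every relevant progenitor loses both copies in time. Cre acts cell by cell, and Rx-cre need not reach them all. A progenitor that escapes keeps dividing and passes a working gene to its descendants, which remain roughly together as a column of normal retina. If a control section contains a hundred AII cells, even 5% escape would leave about five per section, or twenty across your four sections. That eye would score as present, exactly like a control.

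Leftover NFIA protein could also rescue cells after deletion. However, Rx-cre acts days before most AII cells are born, and degradation and repeated division should remove any early protein, so this is unlikely to matter.

Misidentification is another possibility, since horizontal and bipolar cells also express PROX1, and losing a transcription factor could alter a marker without removing the cell. Position, brightness and your second marker guard reasonably well against both errors. Cells might also form and then die before adulthood. That limits what you can say about when NFIA acts, but would still mean that it is needed to establish the adult population.

So even if the requirement is absolute, I would expect a severe depletion with some AII cells remaining, probably in patches between empty stretches and varying between eyes. I cannot predict how many, but I think the risk is high that presence or absence scoring would wrongly reject your hypothesis. Add an NFIA co-stain, using an antibody that does not recognise any product of the deleted allele, and score each remaining AII cell as positive or negative, which should be quick if they are scarce. If the survivors all retain NFIA while deleted regions lack AII cells, the result supports an absolute requirement. Convincing AII cells without NFIA would count against it.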